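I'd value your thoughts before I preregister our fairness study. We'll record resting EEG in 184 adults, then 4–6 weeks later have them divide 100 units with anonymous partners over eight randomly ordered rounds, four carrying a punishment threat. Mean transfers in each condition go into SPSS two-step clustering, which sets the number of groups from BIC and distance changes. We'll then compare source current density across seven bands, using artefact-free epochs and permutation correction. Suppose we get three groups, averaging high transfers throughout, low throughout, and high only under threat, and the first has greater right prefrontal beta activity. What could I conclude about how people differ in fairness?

You could conclude that people differ both in how much they share and in how much their sharing depends on sanctions. Some give generously unprompted, some do so only under threat, and some give little regardless. You could also say that the consistently generous have greater resting beta activity, estimated to arise in right prefrontal cortex.

I did wonder whether the software might settle on the wrong number of groups. But what would that change? You're clustering 184 people on just two variables, each averaged over four rounds, so the groups will be directly visible in a scatterplot. And they're the three patterns that make sense, since the fourth, giving generously only when there's no threat, should be rare. A finer solution would most likely subdivide them, while a coarser one would merge people whose transfers plainly differ. Those differences remain whether the boundaries are sharp or gradual.

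Could the grouping manufacture the EEG result? The algorithm never sees the EEG, so an awkward boundary would tend to blur a neural difference, and your permutation correction handles the multiple comparisons. I'd preregister the clustering as planned.

The gap of 4–6 weeks helps too, because the recording can't be a reaction to the game, and a passing mood is unlikely to link the two sessions. That fits a fairly stable neural correlate of voluntary sharing, though it doesn't establish that beta activity causes it.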